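The genetic tool Atoh1-CreERT2 is meant to light up Merkel cells, the touch sensors of mouse skin. In the mouth, though, it can light up mostly other cells. These respond to pressure too, so perfectly real signals get attributed to the wrong cell type.

Something similar happens when glowing cells are sorted from whole zebrafish larvae. Pancreatic cells can join the harvest, possibly because they also fluoresce, and their products pass for hallmarks of the intended cells. In each case, a trusted badge has more wearers than expected.

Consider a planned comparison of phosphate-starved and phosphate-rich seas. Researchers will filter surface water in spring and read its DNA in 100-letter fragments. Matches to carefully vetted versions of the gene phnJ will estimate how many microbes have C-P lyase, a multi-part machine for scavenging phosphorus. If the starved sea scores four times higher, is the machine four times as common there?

Here too, identity hangs on one badge in a largely unexamined crowd, and any unrecognised wearers will be added to the total. The badge is a short stretch of sequence, and the other wearers are probably genes with different jobs. They matter most where true carriers are few, so the phosphate-rich sea would be flattered, and a fourfold difference could conceal a much larger one.

Vetted references and carefully set thresholds don't remove the problem. In ocean data, phnJ can appear about ten times as abundant as phnI, a partner it cannot work without, and can even rise where phnI falls.

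Before answering, the researchers should count at least three required genes, such as phnI, phnJ and phnM, allowing for their lengths and copy numbers. All should give similar abundances, come from the same kinds of microbe and show the same contrast between seas. If they don't, the report should give every estimate, provisionally preferring the lower ones that trace to plausible carriers.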